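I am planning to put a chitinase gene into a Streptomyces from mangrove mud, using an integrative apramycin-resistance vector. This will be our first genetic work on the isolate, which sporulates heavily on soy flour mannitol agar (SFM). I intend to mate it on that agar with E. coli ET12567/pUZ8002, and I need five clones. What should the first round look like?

Add casein starch agar (CSA), because good growth does not show that an agar supports mating. Streptomyces sp. MC1 grows on SFM, yet matings with plasmid pSC001 yield nothing there and succeed on CSA. On CSA, donor S17-1 also typically gives MC1 10 to 30 times more clones than yours. Your isolate's preferences could differ, so run all four pairings.

Make CSA with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.0. Supplement both agars with 10 mM MgCl₂.

Heat one spore batch at 50 °C for ten minutes, then pregerminate in broth for two hours at 37 °C. Plate 10⁷ spores with 10⁷ washed donors, including plasmid-free donor controls, which should yield nothing resistant. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at concentrations checked against your isolate.

On day ten, count even odd-looking colonies. Restreak on selective agar without added magnesium, and confirm both plasmid–chromosome junctions by PCR. Keep your intended pairing if it delivers five verified clones, and otherwise adopt the best one.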